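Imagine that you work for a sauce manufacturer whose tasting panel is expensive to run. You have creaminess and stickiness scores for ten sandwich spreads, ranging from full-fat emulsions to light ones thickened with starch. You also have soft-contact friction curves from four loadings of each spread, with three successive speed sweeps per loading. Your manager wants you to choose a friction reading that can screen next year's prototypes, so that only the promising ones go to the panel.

Your screen depends on what you average before you calculate any correlation. Most of you would throw away sweep 1 and merge the others. But the spread changes as the instrument works it, and light spreads can lose friction faster than full-fat ones. You might erase the very contrast your tasters noticed.

So keep three curves for each spread. Average its four first sweeps at each speed, then its four second sweeps, then its four third sweeps. You now have a nearly intact state and two worked states.

Next, take one sweep number and one speed, and correlate the ten friction means with the ten creaminess scores. Repeat for every speed and sweep, and then for stickiness. Plot r against log speed, with a line for each sweep. Later sweeps may well be useful, and different attributes may track different states.

Remember that you have searched many correlations among a few related recipes, so your winner will probably look too good. Nobody has established which sweep best represents eating. Fix your choice, then test it on new spreads before rejecting any prototypes.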